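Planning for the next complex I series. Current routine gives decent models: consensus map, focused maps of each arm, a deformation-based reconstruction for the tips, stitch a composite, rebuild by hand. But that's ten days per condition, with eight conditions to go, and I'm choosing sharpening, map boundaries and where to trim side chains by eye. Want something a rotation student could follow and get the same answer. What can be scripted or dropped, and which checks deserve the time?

I'd script one fixed protocol and test it on a finished condition.

1. Reuse soft arm masks and job templates, aligning each consensus to one reference. Keep classification for open and closed states.
2. Drop deformation reconstruction unless the tips matter biologically. If kept, check its unmasked FSC, since tight masks can hide overfitted noise. If high-resolution correlation appears that the focused maps lack, use it only for tips, filtered well short of the onset, and refine against focused maps.
3. Automate sharpening and local filtering with fixed settings, then stitch with phenix.combine_focused_maps.
4. Fit your best model by subunit, run restrained real-space refinement, and rebuild only flagged regions.
5. Replace trimming by eye with one Q-score rule, calibrated against your finished model and local resolution.

Spend the saved time on corrected FSCs, geometry, composite seams, ligands and quinone-site loops. Confirm every claimed difference in both half-maps of the focused refinement, since a shared starting model can hide changes. Have the student reproduce that finished condition first.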